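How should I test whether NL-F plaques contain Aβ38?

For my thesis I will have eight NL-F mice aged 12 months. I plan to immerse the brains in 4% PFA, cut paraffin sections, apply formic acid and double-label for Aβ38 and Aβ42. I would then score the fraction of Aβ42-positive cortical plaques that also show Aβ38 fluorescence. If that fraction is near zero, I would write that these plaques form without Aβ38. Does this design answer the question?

The natural first move is to stain PFA sections and trust a blank Aβ38 channel as long as Aβ42 is bright. But Aβ42 marks plaques even when Aβ38 goes unseen. In NL-F mice of this age, plaque Aβ38 is undetectable after PFA yet visible after Bouin's fluid. That rests on very little evidence, so check it in your own animals.

Perfuse with PBS, then immerse one hemisphere in 4% PFA and the other in Bouin's for a day. Davidson's is not an established substitute in this line. Take care with Bouin's, because its picric acid is explosive when dry. Embed both halves alike, cut at 6 µm, dewax and retrieve in 98% formic acid for four minutes. Run your double label, stain for N-terminal Aβ too, and score both halves at identical imaging settings.

If they agree across mice, keep your protocol. If Aβ38 appears only after Bouin's, use Bouin's for detection and report that the signal depends on fixation. Either way, do not write that Aβ38 is absent on the strength of PFA sections alone.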